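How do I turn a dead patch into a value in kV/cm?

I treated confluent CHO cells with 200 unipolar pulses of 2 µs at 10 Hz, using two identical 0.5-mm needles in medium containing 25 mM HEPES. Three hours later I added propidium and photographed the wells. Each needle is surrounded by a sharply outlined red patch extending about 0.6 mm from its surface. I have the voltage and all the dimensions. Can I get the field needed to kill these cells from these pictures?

Best answer: Yes, your needles and images are suitable as they are.

Thin needles become a problem with lethal trains of unipolar pulses lasting roughly 100 µs or longer. Gas can then coat the cathode and unpredictably redistribute the current, so a wider cathode is needed. Your pulses last only 2 µs, comfortably within the range of 10 µs or less where matching 0.5-mm needles serve well. Your three-hour stain also falls in the usual 2–4-hour window, after survivors reseal and before detachment and regrowth can shrink the patch.

Go ahead with the ordinary calculation:

1. Build an electric field simulation of your actual needles, well, and liquid depth, with 1 V between the electrodes.
2. Read the field about 5 µm above the bottom, where the cells sit. This gives the field per volt, e.
3. In each photograph, measure the distance r from the anode center to the edge of the red patch, perpendicular to the line joining the needles. Use the anode because cells can peel off near the cathode.
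4. Multiply the applied voltage V by the simulated value at that point: threshold = V × e(r). If e is in V/cm per applied volt, divide the product by 1,000 to get kV/cm.
5. Repeat at another voltage in the same buffered medium, keeping the edge 0.3–1 mm from the needle. The edge should move while the threshold stays constant.
6. Check for heating by running your strongest train with a thermochromic sheet under the tips.

Report the value as applying to 200 pulses of 2 µs at 10 Hz in a monolayer. Tissue would need separate validation.

Results with this approach are mixed across labs, so do run the second voltage. If this line is new to you, also stain separate wells at times up to 24 hours to confirm when the lesion is largest after resealing.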